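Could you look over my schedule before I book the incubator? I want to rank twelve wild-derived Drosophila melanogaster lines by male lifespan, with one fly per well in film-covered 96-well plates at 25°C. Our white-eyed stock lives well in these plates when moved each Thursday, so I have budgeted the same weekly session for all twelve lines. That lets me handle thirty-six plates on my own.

Book three sessions a week, on Monday, Wednesday and Friday, and cut the plate count to suit. Your white-eyed stock cannot vouch for other lines. Droplets accumulate in sealed wells and seem to kill some strains much more readily, so your ranking could partly reflect tolerance of wet housing.

Move all twelve lines to new 96-well plates at each session, which helps susceptible strains survive. Larger wells are no shortcut and may cost you older flies.

Water's role is still unconfirmed, so note wet corpses and watch for death rates that fall after each move.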